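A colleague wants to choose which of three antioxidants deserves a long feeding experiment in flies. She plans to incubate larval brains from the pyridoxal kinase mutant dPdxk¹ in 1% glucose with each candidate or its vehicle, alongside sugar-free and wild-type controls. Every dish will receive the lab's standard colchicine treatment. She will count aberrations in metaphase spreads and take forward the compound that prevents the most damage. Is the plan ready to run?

Add tubulin staining of parallel brains from every treatment before ranking any compounds. The ranking rests on metaphases that she assumes were collected under the same arrest. Yet in this mutant, 1% glucose leaves roughly two fifths of mitotic cells with spindles after standard colchicine, whereas the sugar-free controls lose theirs. How her antioxidants affect that resistance is unknown.

She should proceed as follows.

1. Incubate both genotypes with and without glucose, plus the antioxidant groups, for four hours at 25°C in 2 mL of 0.7% NaCl with 10% fetal bovine serum. Add colchicine to 10 µM for the final 90 minutes, then fix.
2. Note any anaphases in the spreads, and use the stained brains to count the share of mitotic cells that retain spindles in each group.
3. If spindles persist, include 1.7 mM tyrosine (0.31 mg/mL) for the whole incubation in every dish, including vehicles and controls. It removes about half the resistance. Raising or prolonging the colchicine is not a dependable alternative.
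4. Score aberrations with and without tyrosine, and confirm that they stay similar. No change is detectable in glucose-treated mutants, but the evidence is limited, and a modest shift could matter between closely matched candidates.

Pyridoxal phosphate belongs in its own rescue control. Although 1 mM improves arrest about as much as tyrosine does, it also strongly suppresses sugar-induced breakage. Added to every dish, it would remove much of the damage that the antioxidants are supposed to prevent.

She need not reject counts merely because some spindles survive. Tyrosine gives more complete spindle loss, but it has not been shown to give more accurate aberration counts.

The plan can run with the staining added. If no spindles survive, she should rank the compounds as intended. If some do, she should use tyrosine throughout and choose her compound after confirming that breakage holds steady.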